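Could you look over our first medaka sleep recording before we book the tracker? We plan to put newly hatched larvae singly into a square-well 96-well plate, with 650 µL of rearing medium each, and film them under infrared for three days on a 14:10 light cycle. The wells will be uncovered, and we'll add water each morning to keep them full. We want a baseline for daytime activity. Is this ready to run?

Not quite. You have a small volume that shrinks all day and is restored in a moment. Whenever that happens, whatever is dissolved grows steadily stronger and then is suddenly diluted, because only the water leaves.

Your larvae would live through that cycle in their salts. If a well loses a fifth of its volume, the concentration climbs by a quarter before you arrive and disturb the fish. Zebrafish larvae kept this way reportedly behave less robustly than those in sealed wells, probably because of the salt swings, though that hasn't been tested. I suspect your baseline could come out too low.

For zebrafish at four to seven days, the answer is to seal the plate, which does no evident harm despite the apparent risk of suffocation. That doesn't establish that medaka tolerate it, so run a pilot. Fill the wells to the rim, dry the rims, and press optical qPCR film down around every well. Set movement thresholds through the film, and leave it on for all three days. Alongside, run siblings in an open, refilled plate. Exclude sealed wells with bubbles, which can confuse tracking, and count them so you know how many spares to load. Adopt the film if the sealed larvae stay healthy and keep a daily rhythm at least as strong as their siblings' through the last day.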